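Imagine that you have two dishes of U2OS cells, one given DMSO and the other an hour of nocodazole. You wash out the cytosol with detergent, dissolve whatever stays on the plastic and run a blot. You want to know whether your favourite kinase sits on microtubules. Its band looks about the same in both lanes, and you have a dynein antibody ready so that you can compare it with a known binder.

What do you expect dynein to do? It walks on microtubules, so surely it should leave with them. In fact, be ready for its band to get stronger, along with those of dynactin, BICD2 and LIS1.

Think about what is still on that plastic. The nuclei are there. Nocodazole moves dynein to the nuclear envelope, apparently with its partners, and detergent leaves it in place. Your background has responded to the drug. Write this down: the change in a band equals the gain on other retained structures minus the loss from microtubules.

So dynein cannot be your positive control. Nor can you divide by it, because a rising denominator would make your steady kinase look depleted. Load equal cell equivalents, and check that tubulin and MAP4 fall.

Does the steady band rule your kinase out? No, because it could have changed address, or bound weakly and washed away. Stain treated and control cells, both intact and extracted, and see where it sits. Stain dynein too, since its response may differ between cell lines.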